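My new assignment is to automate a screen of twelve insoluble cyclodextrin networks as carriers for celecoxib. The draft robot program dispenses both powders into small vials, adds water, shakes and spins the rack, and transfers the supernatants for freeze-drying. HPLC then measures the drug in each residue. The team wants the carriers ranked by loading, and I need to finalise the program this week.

Every vial would be starved of dissolved celecoxib, and the transfer would leave settled carrier behind. Full dissolution seems to outweigh water's advantage in cavity binding, so ethanol plus filtration could load about tenfold more.

I'll first exclude from the ethanol runs any network that dissolves or gums up. The rest get 48 hours of dark, room-temperature mixing at 5 mg/mL in absolute ethanol containing 10 mg/mL dissolved drug. I'll assay the filtered solids after three days at 25 °C. Because this may not hold for celecoxib, water and 50% ethanol vials will get identical handling.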